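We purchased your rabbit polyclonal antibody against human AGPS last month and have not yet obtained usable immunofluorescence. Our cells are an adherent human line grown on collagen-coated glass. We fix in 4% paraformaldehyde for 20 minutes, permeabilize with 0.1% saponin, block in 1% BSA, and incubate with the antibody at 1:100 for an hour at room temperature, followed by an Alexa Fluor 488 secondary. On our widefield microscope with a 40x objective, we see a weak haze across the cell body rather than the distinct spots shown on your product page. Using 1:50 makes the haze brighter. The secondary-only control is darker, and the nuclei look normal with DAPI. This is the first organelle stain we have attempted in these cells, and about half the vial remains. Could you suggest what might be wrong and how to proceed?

The likeliest cause is permeabilization. AGPS is inside peroxisomes, whose cholesterol-poor membranes saponin opens poorly, so extra antibody just raises background.

1. Fix for 10 to 15 minutes, then permeabilize with 0.2% Triton X-100 for 10 minutes. Run a saponin coverslip alongside for comparison.
2. Block in 3% BSA and incubate at 1:200 overnight at 4 °C. Inverting coverslips onto 30 µl drops conserves antibody.
3. Co-stain with a mouse anti-PMP70 antibody, and use a 60x or 63x oil objective if available, since peroxisomes blur easily.

If neither antibody gives spots, check the imaging and try HepG2 cells as a positive control. If only PMP70 does, check AGPS expression by western blot alongside HepG2. Finding only the larger precursor suggests AGPS is staying cytosolic, as in the IHH hepatocyte line, which lacks its import receptor, PEX7. Should mature AGPS be present but the haze persist, please send us your images and lot number so we can investigate the vial.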